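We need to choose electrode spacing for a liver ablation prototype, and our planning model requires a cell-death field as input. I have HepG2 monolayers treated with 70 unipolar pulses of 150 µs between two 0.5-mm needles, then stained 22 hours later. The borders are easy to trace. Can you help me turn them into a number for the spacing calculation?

Rerun the plates first. From about 100 µs upward, lethal trains can coat thin cathodes with gas, unpredictably shifting the field. Overnight shedding and repopulation can also shrink lesions, inflating the threshold and making your spacing needlessly tight. Use a 1.2-mm cathode, stain at 2–4 hours, and measure the radius at the thin anode, perpendicular to the electrode axis. Your input is voltage times the simulated field per volt there. Findings vary between laboratories, so check for bubbles and confirm when lesions peak after resealing. Validate in tissue before fixing the spacing.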